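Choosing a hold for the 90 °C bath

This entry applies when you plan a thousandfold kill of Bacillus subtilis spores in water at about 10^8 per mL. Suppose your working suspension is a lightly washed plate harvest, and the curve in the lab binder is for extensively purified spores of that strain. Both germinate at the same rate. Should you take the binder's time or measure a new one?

The binder describes cleaner spores than yours. Crude plate-grown spores die more slowly under these conditions even when germination rates match, so measure before borrowing its time.

1. Split two independent harvests into lightly washed and extensively purified portions. Splitting separates the effect of cleanup from batch variation.
2. Record the cleanup and note growth on plates, because the effect is weaker in liquid-grown spores.
3. Match preheating, storage time and viable counts, so that they cannot confuse the comparison.
4. Run paired survival curves in water at 90 °C. Reserve several days, and about a week beforehand to purify.
5. Read the time to 0.1% survival directly, because the curves may not be straight.
6. Share one curve if the times agree well within your safety margin. If the harvests disagree, use the slower curve pending more tests, to avoid undertreating.
7. If the gap exceeds replicate variation, first try a fixed cleanup and the hold for the slowest relevant preparation. That remedy is not guaranteed, so verify the kill in the bath before entering the time in the binder.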